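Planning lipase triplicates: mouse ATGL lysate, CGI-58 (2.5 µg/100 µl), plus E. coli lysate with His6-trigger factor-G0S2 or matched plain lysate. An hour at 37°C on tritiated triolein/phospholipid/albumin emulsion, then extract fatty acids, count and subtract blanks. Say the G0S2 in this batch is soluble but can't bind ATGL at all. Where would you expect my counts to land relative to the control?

I'll start with what this assay relies on. It was built for crude tissue and cell extracts, and it needs an accessible triolein surface, albumin to accept the released fatty acids, and consistent partitioning of those acids during extraction. Adding bacterial lysate preserves those conditions reasonably well. Its lipids and buffer may shift activity somewhat, but the matched lysate brings the same ingredients, and E. coli contributes little triolein hydrolysis. G0S2 normally inhibits by binding ATGL directly, so without binding, CGI-58 should stimulate the enzyme equally in both sets of tubes.

The plain lysate doesn't match the large trigger factor tag, so could that inhibit by itself? It would have to capture a substantial share of the ATGL or CGI-58. Trigger factor mainly makes transient contacts with unfolded chains, and here it meets already folded proteins amid abundant lysate protein and albumin. I see little reason to expect appreciable inhibition, although a tag-only lysate would be the way to investigate an unexpected drop.

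I also wonder whether the hydrophobic stretch of G0S2 could coat the emulsion and obstruct the enzyme without binding it. That would require covering much of a surface already occupied by phospholipid and exposed to many other proteins. A small partner on a soluble fusion is unlikely to do that at ordinary lysate additions.

I'd expect your blank-subtracted counts to land at about the control level, near 100% of the CGI-58-stimulated activity with plain lysate, within normal assay scatter. Being soluble won't make this G0S2 inhibitory if it cannot bind ATGL.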